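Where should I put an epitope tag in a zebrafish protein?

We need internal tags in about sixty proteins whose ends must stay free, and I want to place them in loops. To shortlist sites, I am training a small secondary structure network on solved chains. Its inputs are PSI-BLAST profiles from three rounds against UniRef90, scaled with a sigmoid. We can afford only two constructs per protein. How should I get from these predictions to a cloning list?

Best answer: Your sites depend on the loop calls, so revisit the inputs first. By round 3, the search has recruited distant relatives whose local structure can differ from your protein's, which probably blurs the profile. Using rounds 1 and 2 together can gain a point or two of accuracy, whereas searching longer tends to lose more.

Search each full sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, write profiles with `-out_ascii_pssm`, and allow thousands of hits. Check that both files appear, reusing the first if a search converges early. Join the two 20-column log-odds blocks to the one-hot sequence and retrain. Leave the scores raw, since the sigmoid flattens strong ones and may cost a little accuracy.

Experience varies between labs, so compare this with your current inputs and each round alone on validation chains, using several seeds and bootstrapping over chains. Check raw against sigmoid scores too.

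Then run the best model on your sixty proteins. Choose two sites each, well inside confidently predicted loops and away from conserved or known functional residues.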